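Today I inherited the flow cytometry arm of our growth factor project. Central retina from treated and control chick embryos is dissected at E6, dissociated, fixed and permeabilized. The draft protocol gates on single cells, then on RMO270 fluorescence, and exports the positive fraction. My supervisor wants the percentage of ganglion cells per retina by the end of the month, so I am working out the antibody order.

A single neurofilament-M gate is the standard shortcut, and it collects too much. Photoreceptor, bipolar, horizontal and amacrine precursors all carry that protein temporarily. Recording more events would only make the wrong percentage more precise. RA4 has the same weakness, and going back to sections for shape or vitreal position would not cure it.

My gates should select singlets, then Islet1-positive events, then the Prox1-negative subset, which drops horizontal cells. Because we harvest at E6, I also need to reject events positive for choline acetyltransferase. Otherwise the first cholinergic amacrine cells will fall inside my final gate. If that signal proves too dim, I will run a parallel Brn3a tube, remembering that it may miss some ganglion cells.

These marker assignments come from tissue staining, so I will titrate for suspensions, use fluorescence-minus-one controls, and compare against sections from stage-matched eyes. I will check AP2α overlap in each group too. Harvests must not slip to E7, when Islet1 becomes less selective.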